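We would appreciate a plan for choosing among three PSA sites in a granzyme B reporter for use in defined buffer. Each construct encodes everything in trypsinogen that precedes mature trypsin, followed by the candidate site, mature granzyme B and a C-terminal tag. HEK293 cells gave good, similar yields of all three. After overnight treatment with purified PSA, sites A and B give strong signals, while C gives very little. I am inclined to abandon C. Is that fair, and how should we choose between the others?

Your reading is fair. I would distrust a weak site if its construct lacked trypsinogen's acidic propeptide, particularly if yield were low too, because that omission can leave little activatable enzyme. Yours include everything ahead of mature trypsin, so the propeptide is already upstream of each site. You can finish with an ordinary comparison of the proteins you have.

1. Check the plasmid reads to confirm that each intended cut falls immediately before the first residue of mature granzyme B.

2. Incubate equal concentrations of the three proteins with the same amount of PSA, each beside an untreated control. Keep serum out, since its inhibitors can block PSA.

3. Sample early and continue for at least a day, because granzyme B activation can take about that long to level off. Choose a common incubation time at which the stronger constructs have plateaued.

4. Measure initial rates over a range of granzyme substrate concentrations, with a PSA-only blank. Fit Vmax and Km, and report activity per milligram separately from yield.

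5. Calculate the signal window as activated Vmax divided by untreated Vmax. A bright reporter with high background may be less useful than a slightly dimmer one that stays quiet.

6. Immunoblot to confirm loss of the propeptide, and sequence the N-terminus of the leading products to verify where PSA cuts.

7. Challenge the leaders with any other proteases that could enter your assay. These constructs remain open to activation by enterokinase, so they are unsuitable for samples containing it.

Choose whichever of A and B gives the larger reproducible window within a practical incubation time. If C stays weak through the time course, drop it as a poor site for this reporter. There is no need to rebuild it first.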